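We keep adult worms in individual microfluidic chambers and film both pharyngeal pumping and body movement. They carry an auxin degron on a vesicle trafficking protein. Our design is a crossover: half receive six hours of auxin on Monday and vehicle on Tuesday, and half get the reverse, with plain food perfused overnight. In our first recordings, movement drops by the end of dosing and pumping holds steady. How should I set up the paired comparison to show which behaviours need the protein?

A paired comparison could tell you that pumping is independent of the protein, or even that vehicle inhibits it. Flushing a chamber does not replace degraded protein, which may take days to return. If pumping responds slowly to its loss, Monday's dose could produce a defect during Tuesday's vehicle session, even with movement restored.

Suspend the crossover and first perfuse auxin continuously, recording both behaviours over roughly 1 to 24 hours alongside vehicle chambers of the same age. This gives each behaviour's delay in your device and at your life stage.

Then give a single six-hour pulse. Record both behaviours at the flush and one and two days afterwards, and measure protein in parallel animals. Include undosed tagged worms with and without TIR1 to reveal basal degradation. If pumping's delay exceeds six hours but falls within the full period of low protein, anticipate a decline after the flush.

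Keep the crossover only if protein and both behaviours return to control levels, and stay there, before the second session. Otherwise, use separate treatment groups and report each behaviour's course.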